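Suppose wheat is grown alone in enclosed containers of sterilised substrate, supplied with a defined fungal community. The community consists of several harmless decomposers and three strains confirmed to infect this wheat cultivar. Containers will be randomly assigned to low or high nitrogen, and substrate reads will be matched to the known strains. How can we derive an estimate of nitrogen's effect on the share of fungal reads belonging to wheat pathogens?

Sum the three pathogens' reads in each container. Every assigned read comes from one community member, so with pathogen counts a, b and c among N fungal reads, the share is p = (a + b + c)/N. The nitrogen effect is mean p at high nitrogen minus mean p at low nitrogen.

In natural soil, one term could drive that difference while belonging to another plant's pathogen, which calls for refitting and host checks. Here every term is a confirmed wheat pathogen, so the interpretation holds even if one dominates. Report the full difference with its confidence interval, using containers as replicates.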